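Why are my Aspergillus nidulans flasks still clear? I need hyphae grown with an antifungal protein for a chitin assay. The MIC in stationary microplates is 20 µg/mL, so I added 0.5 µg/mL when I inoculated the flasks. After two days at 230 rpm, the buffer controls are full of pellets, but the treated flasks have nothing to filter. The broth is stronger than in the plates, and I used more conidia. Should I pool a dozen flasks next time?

Clear flasks beside healthy controls can arise when a dose taken from static wells is given to spores in strongly shaken culture. Growth can vanish at about a sixtieth of the plate MIC, and you used a fortieth. Even near MIC/130, you might lose some 95% of the harvest, despite stronger broth and extra conidia. Many conditions change between the formats, and the cause is unknown. Little evidence exists across proteins and species, so check your own pair.

Pooling empty flasks will not help. Keep your flask conditions and harvest time, and run a halving series from 1.25 to about 0.02 µg/mL with a buffer control. Go lower if all treated flasks stay clear. Do not skip steps, since one doubling can erase a small harvest. Weigh the mycelium, confirm a dose that gives partial growth, and divide the mass you need by that yield, rounding up to whole flasks.

You could also treat established mycelium for one to three hours, but that would tell you about the immediate response, which is a different question.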